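"Specific" describes the alternatives someone has tested, and elsewhere a marker may admit others. CD115, for instance, is commonly read as the signature of macrophages. In the resting mouse abdominal cavity it also occurs on apparent dendritic cells, a different immune population, so one count gains whatever the other loses.

A change of state can be enough. The LysM-EGFP reporter sorts neutrophils from monocytes by fluorescence in healthy mice, but established splenic Listeria infection largely erases the gap between these immune cells. Both errors stay hidden until a second identifier is applied.

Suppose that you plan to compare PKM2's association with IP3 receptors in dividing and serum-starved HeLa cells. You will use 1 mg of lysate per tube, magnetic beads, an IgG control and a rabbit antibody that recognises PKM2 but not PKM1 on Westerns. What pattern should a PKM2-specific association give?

The antibody's credentials come from denatured samples, and native ones may offer it targets that the test never presented. Read the antibody as the cell marker, and PKM1 as the population counted by mistake. A specific association should give receptor in the IP and none with IgG, but so would receptor carried by PKM1. Blot-selective anti-PKM2 can recover both PKM1 and receptors from PKM2-knockout cells, so that pattern alone cannot identify the isoform. Before assigning it, do the following.

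1. Probe input, IgG and IP lanes for receptor, PKM2 and PKM1, putting the isoforms on separate membranes.
2. Repeat identically in PKM2-knockout lysate.
3. Compare inputs, since increased PKM1 in the knockout may exaggerate cross-capture.
4. Accept PKM2-dependent recovery if receptor and PKM1 disappear from the knockout IP but not its input. If both stay above IgG, record "isoform unresolved" and test each tagged isoform separately at comparable expression.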